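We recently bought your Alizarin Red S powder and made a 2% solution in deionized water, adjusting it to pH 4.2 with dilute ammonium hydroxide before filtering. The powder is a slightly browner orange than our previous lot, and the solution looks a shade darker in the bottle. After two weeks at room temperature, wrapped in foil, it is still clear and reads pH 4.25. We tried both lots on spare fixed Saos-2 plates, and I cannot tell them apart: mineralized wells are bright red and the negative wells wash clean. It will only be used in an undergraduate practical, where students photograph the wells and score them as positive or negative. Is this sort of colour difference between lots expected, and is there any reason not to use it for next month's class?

Yes, a slight colour difference between lots is normal, and nothing you describe is a reason not to use it for the class. Alizarin Red S powder ranges from yellow-orange to reddish brown, depending on dye content, moisture and particle size, and the solution can vary a little in shade too.

Your side-by-side comparison is the test that matters. Bright red mineralized wells and clean negatives are exactly what the students need, and pH 4.25 is within the usual range of 4.1 to 4.3.

Keep the bottle tightly capped and wrapped in foil at room temperature. As the solution will be older by then, check the pH and stain one spare positive and one negative well a few days beforehand. If the pH has drifted, adjust it with dilute ammonium hydroxide or hydrochloric acid. If you see sediment or growth, or the staining has weakened, make a fresh batch from the same powder.

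On the day, use the staining time that worked in your trial and have students rinse gently with deionized water until the washes run clear. Adding water down the wall of the well helps keep the cell layer attached, and photographing the drained plates on white paper or a light box makes scoring easy.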